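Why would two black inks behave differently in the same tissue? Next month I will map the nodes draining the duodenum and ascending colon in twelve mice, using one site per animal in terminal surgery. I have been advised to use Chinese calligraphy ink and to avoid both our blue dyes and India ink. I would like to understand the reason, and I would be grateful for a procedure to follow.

The reason the inks differ is unsettled, but their behavior in mouse intestine gives you a clear choice. AMI black Chinese calligraphy ink stays local and reaches the draining node within seconds, whereas Pelikan India ink stays local without visibly draining. Evans blue and Chicago blue at 2% drain, but color too much gut, too many vessels and too many nodes for a clean assignment.

Dissolved dyes diffuse more readily than particles, and large particles tend to remain where they are put. Between the inks, the cause could be particle size, clumping, binder or concentration. Since the comparison is qualitative and covers one product apiece, it may reflect those brands more than the two kinds of ink. Buying AMI works under any of these explanations, and in C57BL/6 mice it drains from duodenum to descending colon.

1. Anesthetize with isoflurane for non-recovery surgery. Give buprenorphine at 0.1 mg/kg and carprofen at 5 mg/kg subcutaneously.
2. Shave and sterilize the abdomen, and make a midline opening of no more than 3 cm.
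3. Spread the intestine and nodes on a moist cloth, and wet them every 2–5 minutes.
4. Under a surgical microscope at 6×, steady the segment gently and introduce a 29G needle horizontally with its bevel up.
5. Deliver 10 µl of undiluted ink beneath the serosa. Look for the small pocket that shows you are outside the lumen, and inject again if it is missing.
6. Trace the lymphatics and photograph at 1 minute.

Should mapping fail or your ink differ, put 10 µl into the ileal subserosa. Expect a compact deposit that, within a minute, darkens only the node at the caecal end of the string of four similar-sized mesenteric nodes. A good pocket that spreads or does not drain calls for another dilution or product.

For your twelve mice, order the AMI ink and record the one or two nodes that are black at 1 minute.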